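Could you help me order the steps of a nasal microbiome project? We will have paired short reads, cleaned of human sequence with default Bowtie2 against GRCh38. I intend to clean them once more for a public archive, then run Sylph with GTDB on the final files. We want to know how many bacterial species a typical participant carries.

Keep both sets of files, because the extra cleaning can change your answer. On such data, a strict second pass cuts Sylph's species count per sample by about two-thirds, although overall composition hardly shifts and simulated viral reads are almost all retained.

1. For the archive, run Bowtie2 `--very-sensitive-local` against T2T-CHM13 with mates unpaired. Drop both mates whenever either aligns.
2. Before any diversity work, profile 5 to 10 samples before and after that pass, using identical Sylph settings, and compare their species counts.
3. If counts fall, first try mapping the removed reads to T2T-CHM13 and to a few vanished species' genomes. Whether those species are real or are false calls from human reads is unsettled.
4. Favour the default-cleaned files for diversity only if the removed reads fit the bacteria better than human and are spread across their genomes.

Then count species in every participant under the one filter you have chosen, and publish its settings and reference with the numbers.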